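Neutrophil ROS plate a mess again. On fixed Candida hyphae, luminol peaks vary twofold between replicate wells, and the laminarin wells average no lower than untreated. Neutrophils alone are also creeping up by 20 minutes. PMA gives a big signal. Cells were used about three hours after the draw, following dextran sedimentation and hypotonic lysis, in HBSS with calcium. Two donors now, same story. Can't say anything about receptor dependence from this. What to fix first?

I'd fix the neutrophil prep first, since the rising baseline suggests preactivation. Next run, I'll use endotoxin-free reagents, limit lysis to 30 seconds, hold cells without calcium or magnesium until plating, and start within two hours. If cells alone still creep up, I'll try serum albumin-coated wells to reduce adhesion, then magnetic negative selection.

Uneven hyphae are the likeliest cause of the twofold scatter. I'll check coverage microscopically after washing, add cells by multichannel, and compare area under the curve. One small plate of cells alone, hyphae and zymosan should settle it: tight zymosan replicates would implicate the hyphae.

Blocking can wait until replicates agree. Laminarin varies by batch, and human neutrophils rely heavily on CR3, so I'll then compare anti-CD11b and anti-Dectin-1 at 10 µg/mL against isotypes.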